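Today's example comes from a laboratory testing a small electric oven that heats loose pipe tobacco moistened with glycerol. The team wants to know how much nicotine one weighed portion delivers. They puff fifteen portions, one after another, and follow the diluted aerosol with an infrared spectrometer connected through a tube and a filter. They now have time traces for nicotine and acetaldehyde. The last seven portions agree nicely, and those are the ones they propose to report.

Traces like these record whatever survives the journey to the spectrometer. While the path is clean, nicotine arrives alongside acetaldehyde. But each portion leaves condensate behind, and that film can absorb nicotine and give it back slowly. The peak shrinks and slips later. So those last seven portions may agree and still be too low. You should trust the beginning of the run, even if cigarettes read steadily on the same equipment.

How would you do it? Begin with short, clean tubing and an unused filter. Monitor the flow and dilute generously, since an overloaded filter can cost you a large part of the reading. Keep nicotine comfortably above its quantification limit, around 1 ppm, or you will miss the tail.

Now take a pilot series of ten or more portions. For each, subtract the acetaldehyde peak time from the nicotine peak time to get the lag. Calculate the yield as Y = Q × ∫(C − background) dt, where Q is the whole diluted flow and C is the diluted mass concentration, at equal temperature and pressure. Integrate right through the tail, and regard any figure based on peak height as a ceiling.

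Here is the decisive step. Plot both quantities in order, keep portions from number one, and stop before lag rises or yield sinks. Try three or four initially. A sensible but unvalidated boundary is extra lag exceeding one measurement interval, or a loss exceeding two standard deviations of replicate first portions. Clean, repeat, and report the mean and spread of the run averages, stating your boundary.

The evidence for this drift is limited and comes from sticks, so test it for loose tobacco. Does cleaning restore the peak's size and timing? Do air-only puffs release nicotine? Does pad collection with chromatography agree, given that even clean filters catch droplets? A hot gas cell is no guarantee, and heating the whole path needs verification. If your pilot shows stable timing and recovery, though, you may keep every portion.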